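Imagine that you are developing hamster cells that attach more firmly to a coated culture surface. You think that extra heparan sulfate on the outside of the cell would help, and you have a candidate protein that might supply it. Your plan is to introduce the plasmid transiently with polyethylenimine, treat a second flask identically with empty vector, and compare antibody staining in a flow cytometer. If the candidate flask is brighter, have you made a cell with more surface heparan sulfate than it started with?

You cannot tell from those two flasks, because neither shows you where the cells started. In transiently transfected human HEK293T cells, polyethylenimine, or PEI, lowers surface heparan sulfate staining. Now think about a protein that does nothing except oppose that drop. Its flask is brighter than the control, however carefully you match the doses, and yet you have gained nothing over an ordinary cell. Whether hamster cells respond to PEI in this way is unsettled, so assume neither answer and design the experiment to do without one.

The choice that matters most is the reagent. Deliver both the candidate and the empty vector with Lipofectamine. Then add a third flask that you leave alone. Comparing empty vector with that flask tells you whether delivery itself dims your hamster cells.

Reserve separate samples to measure the candidate's expression. Put the remaining cells into PBS containing 1% BSA, and give them 10E4, an antibody against heparan sulfate, at 10 μg/mL for 30 minutes at 4 °C. Wash, and follow with FITC anti-mouse IgM. Prepare secondary-only tubes so that you know the background. At the cytometer, collect at least 20,000 viable cells from each sample.

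Look at the two controls first. Bench experience in the human cells is that Lipofectamine leaves staining at its untreated level, so overlapping controls are the result to look for. A dimmer mock would mean that beating it is not enough, because the untouched flask defines normal. When the controls agree, turn to the candidate, and take it into your attachment assays only if it stains above both of them with no PEI involved.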